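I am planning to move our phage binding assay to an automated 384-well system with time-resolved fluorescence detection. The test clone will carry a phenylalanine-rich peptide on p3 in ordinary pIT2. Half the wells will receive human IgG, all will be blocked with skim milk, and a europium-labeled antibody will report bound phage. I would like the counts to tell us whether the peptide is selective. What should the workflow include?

Leave room for one cloning step. The 27-residue His/myc linker in pIT2 can make phage bearing a selective hydrophobic peptide adhere to milk-blocked wells. Those particles really are in the well, so a more sensitive reader cannot tell them from phage bound to IgG.

Begin with a pilot that includes non-displaying phage. If your clone binds IgG with few counts on milk, use it as it is. If the control matches its high background, work on the blocking, washer settings, phage input and detection reagent.

If only your clone sticks to milk, remove the tagged linker by inverse PCR so that exactly three alanines join the same peptide to p3. Make sure your europium antibody recognizes the phage coat, because His and myc will both be absent. Then rerun IgG wells, milk wells and the control.

For one aromatic nine-residue IgG ligand, this change sharply reduces background and leaves target binding in place. Treat that as an expectation for your peptide and platform. If the rerun separates IgG from milk more clearly, automate with the three-alanine clone.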